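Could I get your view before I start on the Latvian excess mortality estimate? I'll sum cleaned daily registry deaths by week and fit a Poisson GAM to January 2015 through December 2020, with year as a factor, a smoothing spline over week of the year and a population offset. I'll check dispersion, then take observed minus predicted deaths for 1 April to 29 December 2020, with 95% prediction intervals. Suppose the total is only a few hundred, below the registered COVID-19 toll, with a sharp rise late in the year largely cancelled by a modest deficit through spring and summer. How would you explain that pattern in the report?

I start from what observed minus predicted assumes: that the prediction describes a year without the pandemic. The method was built for baselines fitted to ordinary periods, but this fit includes the pandemic months and gives 2020 its own coefficient. In a Poisson model with a log link, that coefficient forces fitted deaths for 2020 to sum to observed deaths. Your April to December excess is therefore essentially the January to March residual with its sign reversed, however many people the pandemic killed.

How large is the distortion? Latvia has roughly 28,000 deaths a year. A true late excess of, say, 1,500 would lift the whole 2020 baseline by about 5%, or nearly 30 deaths a week. That would turn an ordinary spring and summer into a sustained modest deficit, just as you describe. A mild first quarter could supply the few hundred left over.

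I also wonder about the spline, which would absorb roughly a sixth of the late surge as normal seasonality. Knot choice is minor by comparison, since no choice removes the annual constraint, and checking dispersion would not fix it either.

So I would not explain this pattern through protective restrictions or overcounted COVID-19 deaths, because the model would generate it by construction. I would refit to data ending in 2019, or February 2020, replace the year factor with a trend that can be projected, keep a cyclic seasonal spline, and predict April onward out of sample. I expect the deficit to shrink and the total to rise substantially, plausibly above the registered toll. That is the estimate to report.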